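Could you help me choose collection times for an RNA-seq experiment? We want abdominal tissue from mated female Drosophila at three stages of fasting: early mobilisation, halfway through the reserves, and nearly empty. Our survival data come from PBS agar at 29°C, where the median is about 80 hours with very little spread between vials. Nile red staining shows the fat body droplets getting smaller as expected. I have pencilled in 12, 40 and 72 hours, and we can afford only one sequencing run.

Change the medium before fixing those times. Flies on PBS can die while their reserves could still support them, potentially for days, so 72 hours may be far from empty. Neither consistent vials nor shrinking droplets rules that out. Females live longer on the mineral base of the holidic diet, with about ten days at 29°C as the upper range.

1. For each litre, autoclave 20 g agar in roughly 850 mL purified water and let it cool to about 60°C.

2. Stir in 100 mL sterile buffer containing 3 mL glacial acetic acid, 3 g KH₂PO₄ and 1 g NaHCO₃.

3. Using separate stocks, add 250 mg CaCl₂·6H₂O, 250 mg MgSO₄, 25 mg FeSO₄·7H₂O, 25 mg ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O. Top up and pour, adding no other nutrients. I am quoting from memory, so check the published holidic formula.

4. Pilot your strain on this medium, PBS agar and water agar. Include mineral medium without acetic acid, ideally pH-matched, since the acid contributes about 10 kcal/L. Those calories should explain little of the benefit.

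5. House 15 females per vial at 29°C and 65% humidity. Flip them every other day and record deaths twice daily.

6. Stain flies from spare vials through day seven at least. Expect oenocytes to gain lipid for roughly three days while the fat body loses it. Oenocyte droplets then recede, and small droplets emerge in neighbouring fat body after about day five. Your current schedule would miss that phase.

7. Measure triglyceride and glycogen throughout, including near death. Choose your three sequencing times from those curves, and collect on the mineral medium.

The pilot matters because the evidence is narrow, and minerals, pH or lower salt could each explain the advantage. No multiplier will convert your PBS times. Report the final stages as specific to your medium, strain, sex and temperature.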